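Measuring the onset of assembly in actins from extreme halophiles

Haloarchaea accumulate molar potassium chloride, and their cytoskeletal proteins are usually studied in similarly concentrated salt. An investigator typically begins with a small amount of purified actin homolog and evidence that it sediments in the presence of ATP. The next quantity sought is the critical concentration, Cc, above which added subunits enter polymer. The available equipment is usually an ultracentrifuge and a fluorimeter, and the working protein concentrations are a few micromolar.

Conventional actin announces its assembly by scattering several times more light within minutes. A haloarchaeal actin may give no detectable change over hours, even under conditions in which it pellets. The remedy is to add a crowding agent and measure late endpoints. Crowding is thought to collect short or unstable filaments into brighter bundles, although that explanation is unproven.

Begin with a reliable protein concentration, choosing BCA over A280 when tryptophan is absent. Obtain a reference Cc by incubating uncrowded dilutions with 2.5 mM MgATP (three hours, 37 °C) and centrifuging them (about 436,000 × g, 30 minutes). Extrapolate pelleted versus total protein to zero pellet. The supernatant is a poorer guide because inactive protein accumulates there.

For the optical assay, transfer the protein into 10 mM HEPES at pH 7 with 2.9 M KCl, 5 mM MgCl₂, 0.2 mM EGTA, 0.5 mM TCEP and no nucleotide. The essential step is to test the most concentrated sample in the presence and absence of 17.6% PEG 8000, initiating with 3 mM MgATP. Vary the PEG until the ATP sample is clearly distinguished from quiet ADP and protein-free controls, or leave it out if the signal is already strong. Because PEG reduces KCl solubility, watch for crystals and account for the final salt.

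Next, incubate tubes spanning the reference Cc, several of them beneath it, for three hours at 37 °C. Record scattering at 90° and 315 nm, repeating some readings later to establish a plateau. Correct with PEG-matched blanks and fit I = b + m·max(0, C − Cc), in which C is total protein, b the baseline and m the signal per unit polymer.

The result can lie close to the pelleting value, but both should be quoted as apparent. That comparison matters because the conditions were developed for just one protein. Bundles in PEG may also be far more stable than cellular filaments, so they are no guide to native dynamics.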